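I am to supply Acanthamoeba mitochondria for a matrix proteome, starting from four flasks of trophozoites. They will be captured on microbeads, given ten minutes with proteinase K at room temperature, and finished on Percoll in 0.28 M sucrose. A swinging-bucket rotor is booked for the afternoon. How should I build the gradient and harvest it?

The order matters: I will be stripping a surface and then sorting by density. A gradient responds to the whole travelling object, including whatever clings to it. Cutting away very little material can therefore have a large effect, if that material was holding on something buoyant.

Here the cut removes surface proteins, which probably tether light scraps of other organelles. Untreated Acanthamoeba mitochondria stop at 25%/35% Percoll, but digested ones reach 35%/50% with both membranes intact. Harvesting at the familiar level would leave most of my sample behind. Nor should I look higher on account of lost beads, since beads don't determine the interface.

So I need a dense floor: 2 mL of 50%, under 2 mL of 35% and 4 mL of 25%. I'll stop digestion on ice with 0.5 mM PMSF, wash, and spin beside an undigested portion at 42,000 g for 60 minutes at 4 °C. Then I'll draw about 2 mL through the tube wall at 35%/50%, keeping the upper interface until I have compared mitochondrial and contaminant markers in both.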